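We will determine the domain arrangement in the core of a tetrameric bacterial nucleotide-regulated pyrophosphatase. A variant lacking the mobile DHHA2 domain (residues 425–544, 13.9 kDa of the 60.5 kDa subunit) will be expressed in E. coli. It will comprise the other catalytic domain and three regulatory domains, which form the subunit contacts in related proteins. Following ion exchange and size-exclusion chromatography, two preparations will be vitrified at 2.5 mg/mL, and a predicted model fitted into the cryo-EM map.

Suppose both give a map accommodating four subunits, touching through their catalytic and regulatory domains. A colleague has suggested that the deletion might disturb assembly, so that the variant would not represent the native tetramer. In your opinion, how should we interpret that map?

I first ask what separates this variant from the native enzyme. It lacks about 23% of each subunit, leaving 46.6 kDa, or roughly 186 kDa per tetramer. For that loss to mislead me, DHHA2 would have to supply an important subunit contact or hold the other domains in a different arrangement. Yet it is a mobile domain, and the domains that make the contacts in related proteins are all retained. If its removal had seriously weakened assembly, I would expect dimers, aggregates or heterogeneous particles. To get a wrong but well-defined tetramer, the variant would have to abandon its native interfaces and form new ones through those same domains, which seems unlikely.

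I also wonder about concentration, since 2.5 mg/mL is about 54 µM in subunits and could favour weak association. Agreement between two preparations would not cancel that, or an effect of the deletion, because both share them. However, the native protein is already known to be tetrameric, so I would be invoking an accidental assembly that happens to match both its subunit number and the expected contact domains. The planned size-exclusion step will also show whether the variant is assembled before it reaches the grid.

Finally, the predicted model could bias the domain assignments if the density were featureless. That limits how much detail I would claim, but domain placement needs much less resolution than side-chain placement, and the prediction does not create the four-subunit density.

I would therefore interpret the map as showing the native core arrangement, a tetramer held together by the retained catalytic and regulatory domains, with DHHA2 unnecessary for assembly. Your colleague's concern was reasonable beforehand, but this result argues against it. I would describe the structure as that of the deletion variant's core, without inferring the position or motions of DHHA2.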